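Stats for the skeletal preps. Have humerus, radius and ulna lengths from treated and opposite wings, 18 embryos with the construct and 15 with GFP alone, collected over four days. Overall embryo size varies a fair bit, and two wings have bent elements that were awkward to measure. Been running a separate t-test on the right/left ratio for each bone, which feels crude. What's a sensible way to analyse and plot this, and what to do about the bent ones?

I'd fit one mixed model to the log ratios. Your ratio is already the right idea, because the opposite wing corrects for embryo size.

1. Calculate log(treated/opposite) for each bone, so shortening and lengthening are symmetrical.
2. Fit `logratio ~ group * bone + day + (1|embryo)` with lmerTest in R. Four days is too few for a useful random effect, and both groups need to share days for you to separate day from treatment.
3. Use emmeans to compare construct with GFP for each bone, with Holm correction. Report percentage differences with 95% confidence intervals. The interaction tests whether the bones respond differently.
4. Plot every embryo as a dot, with one panel per bone, groups side by side, means with intervals, and a line at no difference.

Check the residuals, since variable delivery often spreads out the construct group. If it has, Welch tests on the log ratios with Holm correction are perfectly respectable.

Measure the bent elements along their midline with Fiji's segmented line, using the same method for all bones, ideally blinded. Rephotograph any that aren't lying flat. Keep them in, then rerun without those two embryos to check the conclusion holds. If a bone is broken or unmeasurable, omit only that ratio. Report bending by group too, as it may be part of the phenotype.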